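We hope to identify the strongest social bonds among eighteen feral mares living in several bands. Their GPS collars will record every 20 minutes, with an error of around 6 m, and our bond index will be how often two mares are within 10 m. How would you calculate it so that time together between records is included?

Predict each mare's position every minute with a continuous-time correlated random walk, and count each 20-minute window containing a contact. Calculate the index from raw fixes too, then compare pair by pair. Interpolation removes contacts for some wild pig and mule deer pairs, so it is worth checking whether it weakens any of your mares' apparent bonds.

Where an index drops, repeat both calculations with common fixes, timestamps, threshold, time tolerance and daily denominator. For any bond that stays lower, put both values in your paper.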